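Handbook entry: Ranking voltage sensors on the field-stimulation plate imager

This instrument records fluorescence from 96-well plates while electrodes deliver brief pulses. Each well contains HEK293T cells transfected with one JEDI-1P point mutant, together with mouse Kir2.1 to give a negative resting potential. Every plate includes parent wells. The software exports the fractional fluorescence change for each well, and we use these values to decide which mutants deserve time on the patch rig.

The customary analysis divides each response by the parent's and sends the best mutants for patching. However, Kir2.1 suppresses ASAP-type sensors, and one substitution can move the loss from roughly a sixth to two thirds. Division therefore leaves a ranking that partly reflects Kir2.1 resistance. Patching the winners cannot rescue good sensors already rejected.

1. Replace the channel before running the library. Start with chicken Kir2.2, which interferes only weakly with rEstus-NI. Titrate its DNA against measured resting potential, because low interference does not guarantee adequate hyperpolarization.
2. Clamp JEDI-1P and several mutants from −120 to +80 mV, with and without the replacement. Controlling voltage exposes changes in the sensor itself.
3. Normalize fluorescence to −120 mV and fit each cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is amplitude, Vh is midpoint and k is slope factor. Interference pushes Vh positive. Distrust nearly flat curves, which constrain the fit poorly.
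4. Compute ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). Proceed if losses and shifts are small and the mutants keep their order, since that order determines selection.
5. Plot ΔF against current density at −120 mV. Extra scatter and weaker responses at larger currents suggest interference. If a nonconducting channel also suppresses the signal, as Kir2.1-V302M does, clamp error cannot explain it.
6. If the assay must retain Kir2.1, try the equivalent of A79W in the sensor's S1 helix. It protects rEstus-NI and rEstus2s, but needs fresh curve and kinetics measurements in JEDI-1P.
7. Calibrate at the assay's Kir2.1 expression level, because even 480/400 nm excitation ratios are affected.

The evidence comes from overexpression in two cell lines, so complete the clamp checks in our own cells.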